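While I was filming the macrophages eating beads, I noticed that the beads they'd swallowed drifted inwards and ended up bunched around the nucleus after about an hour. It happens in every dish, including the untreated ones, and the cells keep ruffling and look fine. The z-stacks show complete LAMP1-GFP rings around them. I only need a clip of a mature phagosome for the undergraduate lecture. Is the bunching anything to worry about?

No, that's normal. As phagosomes mature, dynein carries them along microtubules towards the centrosome beside the nucleus, where late endosomes and lysosomes also gather. Complete LAMP1 rings at an hour are just what you'd expect of late phagosomes or phagolysosomes.

For the clip, pick a bead at the edge of the bunch so that its ring stands clear, and focus through its middle. If your existing footage doesn't have one, take a frame every five seconds for five minutes, which gives six seconds of video at ten frames per second. Show GFP beside brightfield so the students can see the bead inside its ring.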